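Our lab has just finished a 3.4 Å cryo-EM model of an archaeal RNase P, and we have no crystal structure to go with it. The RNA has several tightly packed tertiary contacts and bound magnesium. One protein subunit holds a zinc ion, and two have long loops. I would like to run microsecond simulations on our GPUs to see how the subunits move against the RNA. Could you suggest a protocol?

Your most consequential choice is the water. Use a fixed-charge model, and try two. Polarizable O3P is tempting because fixed charges overstabilize electrostatic contacts, but with ff19SB/OL3 it can disorganize proteins within hundreds of nanoseconds. Simply defaulting to OPC is also risky, since interfaces and intricate RNA folds can fail after looking sound for 500 ns.

1. List the long loops, loose termini, metal sites and RNA tertiary contacts.
2. Build the whole complex twice, as ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, each with matching ion parameters. The second gives tighter interfaces and may better protect your 2′-OH contacts.
3. Restrain or bond the zinc and structural magnesium.
4. Solvate with at least 10 Å padding and 0.15 M salt. Minimize, then equilibrate while restraining all solute atoms, then heavy atoms, then the backbone, then nothing.
5. Run about four 500 ns replicas of each before extending. For OPC, you can use NPT at 310 K and 4 fs steps with hydrogen mass repartitioning.
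6. Follow interface and tertiary contacts to the very last frame. Count hydrogen bonds by both strict (under 3.0 Å, over 135°) and loose (under 3.5 Å, over 120°) criteria, comparing like with like. At your resolution, the definition alone could double the count.
7. Calculate protein and RNA RMSD separately. A high, broad protein distribution is a warning, while a narrow, shifted one may be relaxation.
8. Inspect per-residue fluctuations, metal distances and principal component loadings, and view whatever moves. Apparent subunit motion may be an unraveling terminus.

If you need more conformations, use enhanced sampling with fixed charges. Reserve AMOEBA for questions that require polarization, as it is roughly 75 times slower and can also destabilize loops.

Evidence for O3P damage and OPC interface loss is limited, so let your paired runs guide you. Stability alone does not establish accuracy.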